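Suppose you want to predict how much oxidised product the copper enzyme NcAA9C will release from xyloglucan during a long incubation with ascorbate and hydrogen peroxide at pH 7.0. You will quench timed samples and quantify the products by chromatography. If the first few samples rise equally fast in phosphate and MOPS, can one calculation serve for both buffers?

A shared extrapolation would overestimate the product formed in phosphate. There, ascorbate reduces NcAA9C about tenfold more slowly and the enzyme dies sooner, despite a normal initial rate.

To see why, let one reduction support n cleavages, each taking time c. With reduction constant k and ascorbate concentration A, the average time per cleavage is

c + 1/(nkA).

While nkA greatly exceeds 1/c, even a large fall in k barely registers. Reduction therefore needs its own measurement.

Now, as a simple model with reagents in excess, let active enzyme decay with rate constant d. Starting from rate v, product accumulates as

P(t) = (v/d)(1 − exp(−dt)).

Early on, P is approximately vt, which contains no information about d. The plateau, v/d, reveals it.

Obtain k in each buffer by anaerobic stopped-flow fluorescence with 10–200 µM ascorbate, v from early samples, and d from sampling through the plateau. Add fresh enzyme there, since renewed product formation distinguishes inactivation from exhausted reagents. Run the long incubation in MOPS, and base your prediction on its complete time course.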